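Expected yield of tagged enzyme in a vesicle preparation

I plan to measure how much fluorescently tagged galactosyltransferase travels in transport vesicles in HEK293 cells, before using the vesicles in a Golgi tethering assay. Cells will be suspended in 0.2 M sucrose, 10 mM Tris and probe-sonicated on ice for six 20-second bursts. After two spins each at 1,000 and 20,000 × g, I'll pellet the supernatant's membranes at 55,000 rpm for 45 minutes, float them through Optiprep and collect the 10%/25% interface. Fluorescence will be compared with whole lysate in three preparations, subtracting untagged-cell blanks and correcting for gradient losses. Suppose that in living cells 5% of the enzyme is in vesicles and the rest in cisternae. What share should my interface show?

Let's follow the 95% of the enzyme that starts in cisternae. For our interface to report the original vesicles, that material has to stay large enough to pellet at 1,000 or 20,000 × g. But we are probe-sonicating for two minutes in total, which is a good way to turn membrane sheets and tubules into small, resealed vesicles. Galactosyltransferase is membrane-anchored, so it goes with the pieces.

Can we separate those pieces afterwards? Many will survive the 20,000 × g spins and pellet in the ultracentrifuge. Being light Golgi membranes, they will then float to about the same interface as real transport vesicles. Untagged blanks and recovery corrections cannot help, because this is real tagged enzyme in real membranes.

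Now we size it up. If just 5% of the cisternal enzyme reaches the interface, we get 5 + 0.05 × 95, or nearly 10%, already double the true value. If a third does, we get about 37%, and roughly six-sevenths of our signal comes from fragments. With this much sonication, extensive fragmentation is likely. We might also worry about freezing and thawing breaking the Golgi, but no such step is described, and using fresh cells would not prevent the damage from the probe.

So we should expect well above 5%, probably several tens of percent as a rough estimate, with the exact share depending on sonication power and sample volume. It will mostly measure Golgi fragmentation, and any tethering we see could come from cisternal fragments. To measure the native pool, we should break cells gently with a ball-bearing homogeniser, or permeabilise them and collect the released vesicles. We should then confirm that a cisternal marker such as GM130 stays in the early pellets, and compare the yield with a sonicated aliquot before using the fraction for tethering.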